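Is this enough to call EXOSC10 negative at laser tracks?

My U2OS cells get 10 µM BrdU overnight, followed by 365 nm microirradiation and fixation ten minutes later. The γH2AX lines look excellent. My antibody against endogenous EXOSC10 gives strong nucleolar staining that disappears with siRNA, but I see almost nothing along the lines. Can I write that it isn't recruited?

Not yet. Those bright nucleoli can mask real stripes and probably hold most of the protein away from the damage. Release it first with 40 nM actinomycin D for one hour before irradiating (2 µL of 40 µM stock in 2 mL). Keep it in the imaging medium and time every dish equally.

The evidence for this is qualitative and comes from HeLa, so titrate in unirradiated U2OS to the lowest dose that shifts signal from nucleoli to nucleoplasm. You want to inhibit RNA polymerase I selectively. Recruitment seems to depend on polymerase II, and a high dose such as 8 µM impairs it. Ethynyl uridine labelling will show whether nucleoplasmic transcription survives.

Add a 30-minute fixation, since EXOSC10 is known to be visible then. Count the percentage of γH2AX lines containing it, with 20–30 cells per preparation and three experiments.

The drug intercalates and stresses nucleoli, so run drug-only and laser-only controls. It may also change stripe brightness and kinetics, and should stay out of any repair, RPA or RAD51 assays.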